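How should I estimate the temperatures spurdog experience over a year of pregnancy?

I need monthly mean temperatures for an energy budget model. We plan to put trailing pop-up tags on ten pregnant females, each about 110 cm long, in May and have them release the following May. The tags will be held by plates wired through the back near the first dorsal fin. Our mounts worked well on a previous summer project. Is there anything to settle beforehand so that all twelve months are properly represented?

Your later months will contain data only from sharks that keep their tags, and wires set solely in muscle can work free after roughly six to seven months. With May tagging, you could lose nearly all of winter and spring. A successful summer cannot reveal that weakness, and averaging cannot restore missing seasons. The key is to anchor the front wire in the cartilage at the base of the first dorsal spine.

1. Dissect a carcass close to your animals' size. No standard depth exists, so locate the cartilage and check its clearance from the vertebral column yourself.
2. For each shark, prepare two plastic plates of about 45 × 10 × 2 mm, 3 mm silicone pads, 0.8 mm stainless steel wire and 1 mm braided nylon for the harness.
3. Hold a padded plate on either flank below the fin, with the forward holes over the spine's base.
4. Drive the front hollow needle across through the cartilage just where the spine starts. It should resist more than muscle does. Stay off the hard spine and above the vertebrae.
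5. Insert the rear needle parallel to it, one hole spacing back, through muscle. Pull the wires through and secure the plates.
6. Size the loop so that the tag clears the fin without spare length that invites tangling.

Afterwards, assign a cause to every short record, such as recapture, sensor failure, possible death or shedding. Recover whatever tags you can. One that surfaced early still carrying its harness and plates probably pulled through the tissue. Discard readings taken after detachment or death, calculate monthly means per shark, and then average across sharks, reporting how many contribute each month.

This placement has only modest evidence behind it, and none beyond a year or on small fish, so look for shifted wires on any recaptures.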